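When a nickel column yields little histidine-tagged protein, a hasty reader blames poor expression. But fusions to positively charged peptides can be present and soluble, and still run straight through. The tag is possibly tucked away, and treatment with a mild detergent improves capture.

Likewise, cells rich in HIV envelope protein can barely stain with antibodies against its receptor-binding site, because a neighbouring sugar chain obstructs them. Antibodies directed elsewhere reveal the protein. In each case, binding reflects availability as well as amount.

**Exercise**

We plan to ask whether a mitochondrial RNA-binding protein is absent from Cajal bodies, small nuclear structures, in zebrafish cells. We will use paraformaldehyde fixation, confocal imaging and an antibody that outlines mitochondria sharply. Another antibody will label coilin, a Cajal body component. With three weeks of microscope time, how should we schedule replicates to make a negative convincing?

**Solution**

The target's epitopes are the counterpart of the tag or shielded site, and the antibody is the counterpart of the column. If packing inside Cajal bodies hides those epitopes, every replicate will read low, and their agreement will lend confidence to a false absence. This is a possibility to test, since good staining elsewhere doesn't guarantee detection in nuclear puncta. Coilin staining checks entry alone. Nor can we borrow the detergent remedy, as we don't know what would expose this target.

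Schedule validation in the first run. Prepare a GFP fusion that retains the epitopes but lacks the mitochondrial targeting sequence, and stain expressing cells with the same anti-target antibody and protocol. Confirm that it recognises diffuse fusion. After subtracting background, divide Cajal body intensity by nearby nucleoplasmic intensity in both channels. Spend the remaining weeks on replicates only if both show enrichment. If GFP alone does, try other staining conditions and retest. If GFP never accumulates there, replication cannot validate the negative.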